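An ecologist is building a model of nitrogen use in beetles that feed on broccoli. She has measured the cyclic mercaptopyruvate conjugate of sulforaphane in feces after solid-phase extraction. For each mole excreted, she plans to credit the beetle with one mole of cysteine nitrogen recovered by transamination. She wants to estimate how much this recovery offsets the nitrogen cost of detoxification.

**Does her measurement justify the credit?**

No. A 4-amino analogue can convert to this conjugate during extraction, so nitrogen counted as recovered may actually have been excreted.

**What should she check first?**

She should examine fresh crude extract by LC-MS for m/z 295.025, ahead of 296.009 in negative mode, then feed the [¹³C₃,¹⁵N]cysteine conjugate. A four-dalton gain in the earlier peak shows retained nitrogen and suggests amino group oxidation.

**What can the model use meanwhile?**

Her credit is at most an upper bound. Transamination may contribute, but its share is unknown.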